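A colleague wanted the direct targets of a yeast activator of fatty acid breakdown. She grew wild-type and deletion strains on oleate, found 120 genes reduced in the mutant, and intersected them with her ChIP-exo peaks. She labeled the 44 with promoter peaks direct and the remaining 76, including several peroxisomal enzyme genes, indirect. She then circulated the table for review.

The indirect label is premature. ChIP can overlook occupied sites, about a third for one yeast factor, often near transcription starts. This activator's rate is unknown, so check recovery of its established targets. Scan all 76 promoters for its motif, including just downstream of the start, and relabel matches "possibly direct, binding unconfirmed," prioritizing proximal motifs at peroxisomal genes. Another good ChIP dataset may recover many, but a second negative cannot exclude binding. Keep them as candidates until tested without crosslinking or antibodies, by motif mutation or, if the motif has adjacent pyrimidines, UV damage footprinting.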